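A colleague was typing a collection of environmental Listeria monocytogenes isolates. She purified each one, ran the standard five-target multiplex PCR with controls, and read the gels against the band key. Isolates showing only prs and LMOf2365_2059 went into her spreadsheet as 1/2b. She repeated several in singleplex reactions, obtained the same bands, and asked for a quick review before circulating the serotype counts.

Her bench work is sound, but the 1/2b entries are provisional. The same two bands arise in 4b strains of ST782, which lack LMOf2365_1900, and in 1/2a strains that lost lmo0737 and gained LMOf2365_2059. Both occur in surface water, so she may be overcounting 1/2b at the expense of 4b and 1/2a. Repeats and controls cannot reveal this, because the gels correctly show which genes are present.

First, she should give the PCR profile, final serotype and supporting method separate columns.

Second, she should flag any pure culture showing prs, lmo0737 and LMOf2365_2059 together. This profile is real and has been associated with 1/2a. With LMOf2365_1900 as well, it indicates the 4b variant IVb-v1.

Third, and most importantly, she should sequence the provisional and flagged isolates and cluster them with references of known serotype by core-genome multilocus sequence typing (MLST). The software's PCR-serogroup output would merely repeat her gel. True 1/2b falls in lineage I and 1/2a in lineage II, but ST782 is also lineage I, so she must identify the clone. Alternatively, she can test live cultures with full antiserum panels, in which O antigens distinguish 4b from 1/2b and H antigens distinguish 1/2a from 1/2b.

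If neither is affordable, she can screen with seven-locus MLST or extra lineage-specific and 4b-specific targets, although those markers can move too. Anything unverified should read "PCR profile IIb, serotype unconfirmed."

Where results conflict, serology or core-genome assignment takes precedence. She should inspect the marker and its flanking genes to tell true loss from an assembly gap, and should not assume that one sequence type always gives one pattern.

The PCR is accurate for most common clones, and no general error rate is known. She can estimate hers by dividing the number reassigned by the number of IIb isolates independently checked.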